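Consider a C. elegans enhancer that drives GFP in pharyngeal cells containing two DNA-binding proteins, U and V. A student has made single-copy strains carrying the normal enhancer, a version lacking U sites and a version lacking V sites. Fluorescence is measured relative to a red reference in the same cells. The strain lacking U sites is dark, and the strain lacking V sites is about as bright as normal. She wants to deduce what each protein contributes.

Start with a toy model of how brightness arises. Let u and v equal 1 for intact sites and 0 for mutated ones:

E(u,v) = (b + au) × [1 − rv(1 − u)].

Here b is drive from other factors, a is activation by U, and r is fractional repression by V, which U blocks. The existing strains give:

- E(1,1) = b + a
- E(1,0) = b + a
- E(0,1) = b(1 − r)

The first two match whatever r is, so even complete repression can be invisible when V sites alone are removed. The third vanishes if b = 0, meaning U supplies all the drive, or if r = 1, meaning unprotected enhancers are silenced. Depleting U leaves the same ambiguity.

The missing combination separates these cases, since E(0,0) = b. She must therefore build the double mutant, image all four strains together and calculate E(0,0) − E(0,1) = br.

A clearly positive value shows that U sites counter repression through V sites, without excluding additional activation. Continued darkness leaves activation plausible, although a repressor outside this model could also explain it.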